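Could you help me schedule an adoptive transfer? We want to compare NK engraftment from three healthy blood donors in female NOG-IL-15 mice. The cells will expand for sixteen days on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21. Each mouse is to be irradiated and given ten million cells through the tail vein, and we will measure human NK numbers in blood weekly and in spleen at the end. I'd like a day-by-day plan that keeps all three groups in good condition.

The most important choice is to finish the culture without cytokines. Feeding until harvest seems sensible because NK cells depend on them, but cells taken straight from that culture make these mice lose weight transiently at 24–48 hours. Irradiation deepens the loss, and certain donors make it drastic. Washed, rested cells avoid it and reach at least the same numbers in blood and spleen.

1. Confirm the benefit in a small advance run, because results vary from lab to lab. Use a poorly tolerated donor if you know of one. Divide the culture two days before harvest, wash both portions and restore cytokines to just one. Inject equal viable doses, include mice that are only irradiated, and compare weight and blood engraftment.
2. For the main run, expand all three donors' cells as usual through day 14.
3. On day 12, weigh and irradiate the mice. A dose of 0.9 Gy works in this strain. Avoid borrowing the 1.5 Gy used for NSG-IL-15 mice, which may be too toxic for yours.
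4. On day 14, wash the cells and return them to medium with no cytokines at all, including IL-15. Do both, since the wash's share of the benefit is unsettled. A rest of two to four days is suitable, and two is the place to begin. Keep it identical across donors so that handling doesn't confound your comparison.
5. On day 16, harvest and count the cells, weigh the mice and inject ten million viable cells each.
6. Weigh again at 24 and 48 hours and apply your usual welfare limits. Examine each donor's group separately, as protection isn't proven for every donor.
7. Collect blood and spleens as planned.

Provided the advance run doesn't show resting to fail, make day 14 the end of cytokine exposure for all three cultures.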